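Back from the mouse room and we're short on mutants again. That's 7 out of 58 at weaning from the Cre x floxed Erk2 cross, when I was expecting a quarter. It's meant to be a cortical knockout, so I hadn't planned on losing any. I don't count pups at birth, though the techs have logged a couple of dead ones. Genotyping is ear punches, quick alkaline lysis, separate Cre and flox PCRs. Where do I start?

Start with the parents' genotypes. A quarter is right for Cre/+; flox/+ crossed to flox/flox, but if the mate is really flox/+, you expect an eighth, and 7 of 58 is almost exactly that. Chance is less likely (p is about 0.02), especially as this has happened before.

The quickest test is to sort all 58 pups by full genotype and breeding pair, then look for these patterns, likeliest first.

- If any pups lack the floxed allele, or about half are flox/+ and only a quarter flox/flox, the cross isn't what you think. Retype the breeders from fresh tissue and replace the wrong ones.
- If Cre-negative flox/flox pups are in excess, the Cre PCR is probably dropping out, which is common with crude lysates. Rerun the negatives with internal control primers and a known positive, diluting the lysate 1:5 to 1:10.
- If the other three classes are roughly equal and only mutants are short, they are probably dying. It would take only about ten losses, and dams eat dead pups, so two logged deaths don't exclude it. Check your driver, since Nestin-Cre and hGFAP-Cre act well beyond cortex, whereas Emx1-Cre Erk2 mutants are generally viable. The layer V driver Rbp4-Cre also recombines in liver, where ERK supports hepatocyte survival, so if that's yours, check the liver for deletion and damage, though losing Erk2 alone may be tolerated.

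While the lysates are out, add a PCR for the deleted allele. Several cortical drivers, including Emx1-Cre, can recombine in the germline, and many flox assays miss the product, so flox/null reads as flox/flox. Erk2 null embryos die early, so a deleted allele in both parents would also cost you pups. Finding it in a Cre-negative animal confirms inheritance. If so, replace carriers and, for Emx1-Cre, bring Cre through the mother.

If the genotypes hold up, count the next few litters at birth, P2 and P7, look for milk spots, and ask the techs to freeze every carcass for genotyping. Runts fading near weaning often benefit from wet mash and later weaning. Save timed matings, starting at E18.5, for when mutants are already missing at birth.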